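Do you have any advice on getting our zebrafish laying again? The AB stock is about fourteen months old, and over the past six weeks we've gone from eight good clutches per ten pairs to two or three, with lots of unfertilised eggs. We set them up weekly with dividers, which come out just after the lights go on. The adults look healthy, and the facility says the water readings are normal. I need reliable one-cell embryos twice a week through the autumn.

Age is the likeliest cause. AB fish often decline in their second year while looking healthy, and unfertilised eggs point particularly to the males. I'd start replacements now and borrow younger breeders, since a new generation takes about three months.

1. Find out which sex is failing. Cross your females to proven males aged 4 to 10 months, and your males to young females, with about five pairs each plus young pairs as controls. Score spawning and fertilisation at three hours. If young males rescue it, use them through the autumn.
2. Improve their condition. Feed two or three times daily, including brine shrimp or rotifers, and rest them for two weeks. Ask whether the food changed six weeks ago.
3. If the young controls also fail, check the room. Confirm 14 hours of light, real darkness at night and about 28 °C in the crossing tanks, which can cool overnight. If those are fine, request a health screen.

For twice-weekly embryos, alternate two groups so that each spawns at most weekly, and set up 15 to 20 crosses until yields recover. Move them into fresh water when you pull the dividers, and tilt the insert to make a shallow end. Pulling a few dividers at a time and collecting after 15 minutes will keep one-cell embryos coming.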